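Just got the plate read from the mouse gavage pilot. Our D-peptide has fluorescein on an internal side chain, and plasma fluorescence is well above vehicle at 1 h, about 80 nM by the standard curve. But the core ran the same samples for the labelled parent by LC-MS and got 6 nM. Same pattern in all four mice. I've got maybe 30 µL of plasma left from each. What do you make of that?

Most of that fluorescence is probably free dye or labelled metabolites, so treat 6 nM as your working exposure. Even trace dye in the dose could explain it, being much better absorbed than peptide.

1. Check the dosing solution by fluorescence HPLC, and repurify if you find free dye.
2. Have the core spike blank plasma with 6 and 80 nM parent before extraction. Uncorrected losses or ion suppression would make their result falsely low and call for matrix-matched calibration.
3. Then run 10 µL per mouse by fluorescence HPLC, pooling if needed, against parent and dye standards. Use mildly alkaline detection conditions, because acid suppresses fluorescein emission. Extra peaks absent from the dose suggest metabolism.

Keep the remainder dark at −80 °C for targeted LC-MS of whatever turns up. If either end is an unblocked glycine, which has no D form, gut peptidases may trim it, leaving fluorescent fragments. That doesn't always happen, so have the core check for masses lacking those glycines.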